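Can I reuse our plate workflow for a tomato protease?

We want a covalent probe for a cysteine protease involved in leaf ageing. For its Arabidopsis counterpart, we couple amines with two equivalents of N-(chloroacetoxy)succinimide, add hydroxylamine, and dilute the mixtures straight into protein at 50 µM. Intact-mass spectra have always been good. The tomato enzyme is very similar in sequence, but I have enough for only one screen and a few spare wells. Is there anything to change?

Spend the spare wells finding out whether the tomato enzyme tolerates hydroxylamine. The quencher travels into the assay and can make a protein's MS signal disappear even when a close homologue is unaffected. Copying the Arabidopsis workflow could therefore cost you the whole batch. The effect is known for certain deubiquitinases, but how widely it occurs is unclear.

Incubate your enzyme separately with DMSO, hydroxylamine alone, a quenched amine-free reaction and an unquenched amine-free reaction. Match the screen's concentrations, buffer, temperature and duration. Compare absolute protein intensity as well as masses, since normalised spectra can hide a large loss.

If the signal survives, quench an aliquot just before use at the tested concentration. If hydroxylamine depresses it, screen unquenched, provided that blank leaves the enzyme mostly unmodified. Leftover ester shows up as steps of about 76 Da. Should those dominate, use less ester or purify the products.

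Keep reagent-only wells in the screen, reject compounds that attach more than once, and confirm single-adduct hits with purified material before building a probe.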